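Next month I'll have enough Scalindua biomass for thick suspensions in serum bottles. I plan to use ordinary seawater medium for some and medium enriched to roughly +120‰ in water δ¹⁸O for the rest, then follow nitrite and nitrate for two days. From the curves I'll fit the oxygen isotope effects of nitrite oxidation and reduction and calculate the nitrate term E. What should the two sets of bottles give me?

I should expect them to disagree, although the true effects are the same. In the heavy water, fitted oxidation should be about 8‰ more negative and fitted reduction about 5‰ more positive. E will inherit the oxidation shift, since it is ⅔ of that effect plus ⅓ of the water-incorporation effect. The reduction estimate probably soaks up exchange that the model underestimates. The cause of the oxidation shift is unknown.

Fitting everything together could bury this, so I'll add waters near +30 and +60‰, run all four in triplicate, and share each biomass batch among them. Each bottle gets its own fit with an exchange term. Then I'll plot the oxygen effects, E and the nitrogen effects against water δ¹⁸O. That will display the drift but won't remove it. I'll also refit at several fixed biological exchange rates, each common to all waters, to test sensitivity.

Pooling needs precise estimates that agree and aren't just my priors coming back. Failing that, I'll tabulate results by water and use their range as my uncertainty.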